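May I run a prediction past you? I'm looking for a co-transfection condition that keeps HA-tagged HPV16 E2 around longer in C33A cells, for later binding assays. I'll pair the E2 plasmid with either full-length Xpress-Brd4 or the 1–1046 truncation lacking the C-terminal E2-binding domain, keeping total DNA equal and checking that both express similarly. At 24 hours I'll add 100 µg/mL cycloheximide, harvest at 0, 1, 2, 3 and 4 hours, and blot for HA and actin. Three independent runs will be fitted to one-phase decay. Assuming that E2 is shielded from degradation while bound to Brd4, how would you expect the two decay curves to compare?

Let's draw E2 as two pools, one free and degraded quickly, the other bound to Brd4 and protected. Full-length Brd4 moves E2 into the protected pool, while the truncation lacks the main binding site and should leave it mostly exposed.

We might worry that overexpression produces protection that endogenous Brd4 would not. That would matter for a claim about normal physiology, but we want a condition that preserves E2, so an effect of extra Brd4 serves our purpose. Endogenous Brd4 is present in both arms and would erase the difference only if it already bound most of the E2, which is unlikely with plasmid-driven E2 expression.

Cycloheximide also stops Brd4 synthesis, so could the shield disappear? Brd4 would have to turn over about as fast as free E2, which is unlikely over these four hours. Reprobing for Xpress would show it.

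With each curve normalised to its own time zero, we should see clearly slower decay with full-length Brd4, plausibly a severalfold longer half-life, and probably more E2 at the start. If that curve does not fall to half by four hours, we should report the half-life as greater than four hours. Full-length Brd4 is the condition to take forward, remembering that much of the preserved E2 will be bound to it.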